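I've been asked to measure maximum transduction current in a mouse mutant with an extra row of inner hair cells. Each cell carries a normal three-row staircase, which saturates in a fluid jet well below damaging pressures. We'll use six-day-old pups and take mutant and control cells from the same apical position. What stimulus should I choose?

The gradient in current along the cochlea is the obvious concern, but sampling one position removes it.

The extra row makes me pause, because an abnormal structure can take up force unevenly and fail before it responds fully. When a bundle has surplus stereocilia rows, some probably get too little stimulation, and turning up the jet can split it, so the maximum is underestimated.

That requires a malformation within the bundle, however. What this mutant has in surplus is whole cells. I'll record from one at a time, each with an ordinary bundle that saturates safely.

A plain sinusoid will do. I'll start with short bursts at 50 Hz, raise the amplitude until the current peaks flatten and stop growing, and take the mean peak-to-peak current as the maximum.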